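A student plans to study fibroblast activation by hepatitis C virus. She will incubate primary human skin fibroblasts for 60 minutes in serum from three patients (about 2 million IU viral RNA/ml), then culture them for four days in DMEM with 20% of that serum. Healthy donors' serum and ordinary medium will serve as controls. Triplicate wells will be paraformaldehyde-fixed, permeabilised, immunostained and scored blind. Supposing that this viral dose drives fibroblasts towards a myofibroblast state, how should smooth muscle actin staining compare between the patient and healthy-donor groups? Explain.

Fibroblasts becoming myofibroblasts make more α-smooth muscle actin and build it into contractile stress fibres. Fixation preserves these fibres, and permeabilisation lets the antibody reach them, so staining reports both the amount of protein and its organisation. Four days is enough for this change to develop.

Serum itself contains activating factors such as TGF-β, and stiff culture surfaces also encourage activation, so could background staining hide the effect? That would require the controls to be almost fully activated already, which is unlikely for primary skin fibroblasts without added active TGF-β. Most serum TGF-β is latent, and both groups share the same surface and serum percentage. The ordinary-medium wells will also show how far human serum shifts the baseline.

The patient-serum wells should therefore show stronger smooth muscle actin staining, with a larger proportion of positive cells and more prominent stained fibres, often in broader, flatter cells. Healthy-donor wells should show weaker, more diffuse staining with fewer fibre-positive cells, probably close to or somewhat above the level in ordinary medium.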